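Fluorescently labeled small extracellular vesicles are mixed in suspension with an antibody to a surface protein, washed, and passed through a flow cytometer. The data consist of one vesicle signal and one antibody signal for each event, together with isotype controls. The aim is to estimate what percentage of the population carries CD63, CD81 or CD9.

The reported percentage counts vesicles that cross a threshold, so poorly labeled carriers become negatives. The remaining positives can be as bright as ever, which makes intensity an unreliable guide.

Labeling occurs in a reaction with three adjustable quantities: antibody concentration C, volume V and vesicle number N. If labeling were complete, raising C, raising V or lowering N could reveal no additional carriers. Ordinary titration checks only the first of these three requirements.

The others can fail independently. Going from 100 to 25 µL at constant C and N can reduce CD63 positivity roughly fourfold, without affecting CD81 or CD9, and doubled C may leave the deficit in place.

Hence each marker needs its own grid, with C from 2.5 to 20 µg/mL, N from 2.5 × 10^6 to 10^7, and V at 25 and 100 µL. Set isotype gates at every C. Among conditions meeting all three requirements, minimize the antibody mass, C × V.

These requirements are necessary but do not prove completeness. Support comes from one melanoma line and does not extend to bead capture.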